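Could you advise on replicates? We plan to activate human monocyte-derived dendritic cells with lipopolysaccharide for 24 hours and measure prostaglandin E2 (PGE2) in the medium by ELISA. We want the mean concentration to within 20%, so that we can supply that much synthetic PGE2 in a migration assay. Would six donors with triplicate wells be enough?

That depends on donor scatter, but first consider that you are reading one compound from a mixture of similar ones. Whatever else contributes to the reading pushes every replicate upward, and averaging leaves that push intact.

Silicone samplers for tissue pollutants have this trouble. They absorb some fat, whose pollutants get counted as the silicone's own, however many sheets are used.

Your cells' other cyclooxygenase products could ride along in the antibody signal in a comparable way. You might buy a tight confidence interval around too high a mean, and then drive migration with a dose the cells never supply.

With activated macrophages, PGE2 kits can give notably higher values than liquid chromatography with tandem mass spectrometry (LC-MS/MS), probably because they detect related lipids. Findings vary between labs, and I only suspect it for dendritic cells. Before fixing donor numbers, snap-freeze paired aliquots from a few donors. Run one by ELISA and the other by LC-MS/MS, adding 2–3 ng of deuterated PGE2-d4 per mL before extraction. Ratios near one would support using your kit. Otherwise, keep it for relative readings, and use LC-MS/MS both for the dose and for the variance in your sample size calculation.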